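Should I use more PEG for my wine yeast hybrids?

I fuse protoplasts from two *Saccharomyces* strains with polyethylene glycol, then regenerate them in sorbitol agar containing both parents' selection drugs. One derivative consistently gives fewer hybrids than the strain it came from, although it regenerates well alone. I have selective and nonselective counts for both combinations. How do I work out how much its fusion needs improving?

People usually treat hybrids per viable protoplast as fusion efficiency, but that number also includes whether fused cells ever grow. Extra PEG may do nothing for a failure at that stage.

Merely sharing two marked nuclei can be insufficient, even in fungi capable of dikaryotic growth. In *Cryptococcus deneoformans*, which often undergoes early karyogamy, KAR5 mutants fuse cells normally, yet one mutant parent is enough to depress colony yield three- to fourfold. That factor may not carry over to protoplasts, so check your own material.

1. Give the partners different fluorescent labels and treat the original and derivative combinations together.
2. Before selection, score about 100 touching pairs for mixed cytoplasm. Divide the derivative's fraction by the original's to get F.
3. Divide selective by nonselective counts, correcting for dilution. The derivative's frequency over the original's is R.

If F is low, optimize fusion. If only R is low, and pairing is similar, R/F estimates relative outgrowth. In that case, plate more cells, check whether the nuclei unite, and follow some products through regeneration.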